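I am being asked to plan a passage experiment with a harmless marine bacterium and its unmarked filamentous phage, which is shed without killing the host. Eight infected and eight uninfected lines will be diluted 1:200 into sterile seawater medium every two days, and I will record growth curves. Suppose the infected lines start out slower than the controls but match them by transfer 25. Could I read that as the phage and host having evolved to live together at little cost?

The usual reading credits the recovery to a gentler infection, but a line that had lost its phage could give the same curve. Hosts also evolve faster growth on their own. M13 can vanish from most E. coli populations passaged without fresh hosts, for reasons that aren't established. With my marine pair that is only a risk, so I will keep the transfers as planned and check.

1. I will freeze every line at the start and at regular intervals, say every five transfers, and test them all, including controls.
2. I will spot 2 µl of cell-free filtrate on a 0.7% agar overlay containing 200 µl of uninfected ancestral culture. The M13 assay uses LB, so I need to confirm that my starting phage gives visible spots on marine medium.
3. I will compare titres by spotting dilutions of starting and current filtrates, and follow negative spots with PCR for phage genes.
4. If titres fall, I will challenge PCR-negative colonies with ancestral phage.
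5. If they are susceptible, I will restart from phage-positive stock, with and without about 1% uninfected ancestor in each transfer's inoculum. That maintains M13, but here it is just the first thing to try. It adds gene flow and horizontal transmission, so matching controls get the same addition.
6. If they are resistant, I will consider a selectable phage marker, because fresh hosts might keep phage in the culture while most evolving cells stay uninfected.

Where phage remains, I will test it on both ancestral and co-resident hosts. Good growth of the residents can hide a phage that harms the ancestor.

I will consider reduced cost only for lines shown to be still infected. Any line negative by both spot and PCR will be reported as having lost its phage.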